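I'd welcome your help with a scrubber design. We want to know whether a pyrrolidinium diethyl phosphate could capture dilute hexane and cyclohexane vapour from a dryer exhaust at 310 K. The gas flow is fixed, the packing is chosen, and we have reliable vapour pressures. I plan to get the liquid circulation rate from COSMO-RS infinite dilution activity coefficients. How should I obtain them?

You need the actual size of a predicted quantity, from software that offers a ladder of increasingly expensive methods. It is natural to climb as high as you can afford. But the ladder mainly improves one ingredient, and if a different ingredient is holding accuracy back, a higher rung may only be wrong in a new direction. In your system that other ingredient is probably the model of how molecules interact.

The minimum circulation rate is proportional to the activity coefficient, so it inherits any bias. In diethyl phosphates, BP-TZVPD-FINE can exaggerate alkanes about tenfold and cycloalkanes around fivefold, which could make you discard the idea. BP-TZVP tends to underestimate both, which would leave the scrubber short of liquid.

Begin on the bottom rung, BP-SVP-AM1, which generally lands nearest for hydrocarbons. FINE would be preferable if you were capturing alcohols, ketones or ethers. Optimise the solutes and ions with AM1, run BP/SVP COSMO single points, and load the corresponding parametrization. With separate ions, make sure the result is halved exactly once.

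Since labs disagree about this ordering, check all three levels against hydrocarbon measurements in a liquid with your anion, and keep the smallest root mean square of ln(predicted/measured) for each family. Even BP-SVP-AM1 runs low, so confirm that the design still works with the coefficients doubled.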